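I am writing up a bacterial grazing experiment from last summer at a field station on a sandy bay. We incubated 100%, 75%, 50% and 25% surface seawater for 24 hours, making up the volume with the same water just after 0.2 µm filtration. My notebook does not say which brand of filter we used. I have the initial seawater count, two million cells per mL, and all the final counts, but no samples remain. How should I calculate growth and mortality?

Include the cells that arrived in your diluent. Coastal filtrate commonly holds about a tenth of the original prokaryotes, so simply scaling by the mixing ratio would inflate both rates.

1. Estimate N₀ = N × [D + (1 − D) × f], with N as your initial count and D as the seawater fraction. For an unknown membrane, set passage f to 0.1. Your 25% bottles then start at 650,000 cells per mL instead of 500,000, lowering their apparent growth by about 0.26 per day.
2. Regress ln(Nₜ/N₀)/t on the original D, which still tracks grazers. The intercept is growth, and the negative of the slope is grazing mortality.
3. Repeat with f = 0.01 and 0.23, since membrane materials differ widely, and report the spread.
4. State that f was assumed, and that dilution will have favoured the small-celled taxa that pass filters.

These defaults are rough, so ask the station which membrane it stocked. Next time, count the filtrate and all starting mixtures, including dim cells, and incubate a filtrate-only control.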